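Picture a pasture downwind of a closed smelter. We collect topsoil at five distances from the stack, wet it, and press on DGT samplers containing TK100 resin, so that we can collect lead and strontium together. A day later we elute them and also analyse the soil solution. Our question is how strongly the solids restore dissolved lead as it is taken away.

You will want to divide the DGT concentration by the solution concentration and call that ratio, R, resupply. But ask what the sampler gives back. TK100 releases protons, and acid loosens lead from soil surfaces. That is the probable reason it reads some three to ten times above Chelex, most of all where buffering is poor. To confirm it, you would need to compare pH at the window with bulk pH.

So we deploy Chelex too, under identical conditions. Multiply the eluate concentration by the combined layer and eluate volume, and divide by recovery. That gives mass. Multiply mass by diffusion layer thickness, and divide by the product of diffusion coefficient, window area and time. That gives the DGT concentration. Now form R.

Where TK100 is clearly higher, believe Chelex. About 0.2 means limited resupply. Above one, errors aside, means mobilization, yet below one is no assurance. TK100 alone gives you only a ceiling, which no standard factor can correct. Its proper jobs are strontium and isotope ratios.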